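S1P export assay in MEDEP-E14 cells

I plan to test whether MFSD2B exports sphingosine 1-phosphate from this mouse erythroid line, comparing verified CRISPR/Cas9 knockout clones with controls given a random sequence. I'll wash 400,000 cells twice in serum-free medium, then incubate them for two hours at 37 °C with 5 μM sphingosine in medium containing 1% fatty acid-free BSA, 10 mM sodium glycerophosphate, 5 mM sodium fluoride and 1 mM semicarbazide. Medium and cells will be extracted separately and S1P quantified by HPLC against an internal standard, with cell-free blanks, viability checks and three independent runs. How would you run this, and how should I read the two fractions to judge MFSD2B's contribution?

Your HPLC signal reports how much S1P is in each fraction, however it got there. If MFSD2B contributed nothing, knockouts and controls would partition S1P alike. Less S1P in the medium could also reflect less synthesis, while leakage could mimic export, but your cell fraction and viability checks address both. A few percent lysis would release only a few percent of cellular S1P.

Could albumin limit export, given that plasma has more of it, plus HDL? At 1%, BSA is about 150 μM, a thirtyfold excess even if all the sphingosine became S1P. It would need to approach saturation to mask a transporter difference, so it is an ample acceptor. Nor can it readily extract S1P from the inner leaflet, since the charged headgroup crosses membranes poorly. Absolute rates may differ from those in plasma without undermining your comparison.

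I would run it as planned. Stop on ice, pellet gently, remove the medium without disturbing the cells, rinse the pellet cold and add internal standard to both fractions before extraction. An initial 30, 60 and 120 minute series will show whether your endpoint approximates a rate. Calculate the amount in each whole fraction, the total, and the percentage in the medium. I expect knockouts to show less S1P outside and more retained inside, which supports MFSD2B-dependent export. The drop in percentage exported estimates its contribution, somewhat conservatively because retained S1P can drive other routes. If both fractions fall proportionally, suspect uptake or synthesis instead.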